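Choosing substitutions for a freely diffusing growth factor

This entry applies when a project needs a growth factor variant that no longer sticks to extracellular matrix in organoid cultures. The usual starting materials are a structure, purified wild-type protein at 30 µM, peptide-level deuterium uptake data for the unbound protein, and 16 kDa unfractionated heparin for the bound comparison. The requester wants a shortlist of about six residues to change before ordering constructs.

The shortlist depends on a localized footprint. Saturating with long heparin can spread protection beyond the contacts and erase peptides, sending you after the wrong residues.

1. Put protein in excess, starting at five molecules per chain, because each chain binds several. Include 2:1 and heparin-free samples. Heparin in mg/mL equals µM protein × chain kDa / (1000 × ratio), giving 0.096 at 5:1 and 0.24 at 2:1.
2. Demonstrate binding in the exchange buffer, as salt can suppress it.
3. Deuterate each mixture, including an exposure no longer than 30 seconds, since differences may be brief. Examine split envelopes before averaging, as they may represent separate populations.
4. Adopt the smallest dose that reproducibly protects discrete regions and preserves coverage. Reduce it for blanket protection, and raise it slowly for none. This check matters because the starting ratio has limited support and does not suit every lab.
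5. Shortlist exposed lysines and arginines in positive patches that respond at low dose and strengthen with more. Regions responding only at higher doses may be indirect.
6. Assay the variants for binding, because protection does not prove contact, and unchanged regions may also contribute.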